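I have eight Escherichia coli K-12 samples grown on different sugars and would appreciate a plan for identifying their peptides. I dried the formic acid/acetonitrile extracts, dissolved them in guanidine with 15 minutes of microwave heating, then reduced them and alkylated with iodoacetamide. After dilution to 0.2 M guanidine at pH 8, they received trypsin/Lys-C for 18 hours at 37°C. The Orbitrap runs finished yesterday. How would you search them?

A standard search suits these samples. Extracts like yours need a generous missed-cleavage allowance when the digestion itself is brief and hot, because long, incompletely cut peptides can then dominate and fall outside the search. Your microwave step came before the enzymes were added. They then had 18 hours at 37°C in well-diluted guanidine, which is a conventional, thorough digestion.

1. Use the K-12 reference proteome with common contaminants and reversed decoys.
2. Choose tryptic specificity and allow two missed cleavages. Leave the peptide mass, length and charge ranges at their ordinary values.
3. Make cysteine carbamidomethylation fixed and methionine oxidation variable.
4. Use about 10 ppm precursor tolerance and the fragment tolerance appropriate to your detector.
5. Process all eight files together and accept peptides at a 1% false discovery rate.
6. Review mass errors, chromatography and identification counts as you normally would.

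Allowing five missed cleavages here would mostly add computing time and candidates that are absent from your tubes. Go ahead with two, and use the resulting lists to compare the growth conditions.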